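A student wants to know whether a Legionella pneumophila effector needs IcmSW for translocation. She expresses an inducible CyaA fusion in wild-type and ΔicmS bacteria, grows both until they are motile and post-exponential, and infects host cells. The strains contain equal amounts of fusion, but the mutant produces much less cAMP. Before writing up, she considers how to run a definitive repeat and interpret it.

The essential step is to harvest in late exponential phase, before the mutant loses the coupling protein DotL.

**Question 1. Why do her matched cultures leave the matter unsettled?**

As ΔicmS cells enter stationary phase, the ClpAP protease degrades DotL, and export falls even for effectors that need no adaptor. Wild-type cells keep their DotL. Her strains therefore differ in their secretion machinery despite identical growth phase and fusion levels, which can exaggerate dependence or suggest it falsely.

**Question 2. How should she perform the repeat?**

She should first sample both strains hourly from early exponential into stationary phase and immunoblot equal cell amounts for DotL. This locates the decline on her own growth curve.

In fresh cultures, she should add IPTG in early exponential phase, at a concentration giving comparable, detectable fusion levels. About 2.5 hours of induction is workable, though not a proven optimum. She must collect both strains while density is still rising and their DotL levels match, inducing sooner if necessary. Waiting for motility is unnecessary because Dot/Icm is already active and IPTG drives fusion synthesis. She then washes the bacteria, spins equal numbers onto differentiated U937 cells, and measures cAMP after one hour.

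**Question 3. What would make the answer convincing?**

She should include independent RalF and dependent SdeA in both strains, use a secretion-deficient strain for background, and calculate for each fusion:

Relative export = (mutant cAMP − background) / (wild-type cAMP − background).

A low value for her effector supports dependence when RalF is near one and SdeA is far lower. If RalF drops despite equal expression, she should suspect DotL loss and harvest earlier. The size of the stationary-phase bias is uncertain, but she can estimate it by assaying RalF at both phases.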